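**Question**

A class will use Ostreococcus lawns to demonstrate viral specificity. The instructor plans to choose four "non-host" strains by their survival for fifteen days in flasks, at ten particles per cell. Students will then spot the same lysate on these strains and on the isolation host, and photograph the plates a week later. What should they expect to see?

**Model answer**

The negatives are selected under one set of conditions and relied on under another. Such a transfer fails wherever the response depends on how it is tested, however long the original test runs.

Here the move is from flask to lawn. The isolation host should clear, but some "non-hosts" may clear too, which students could wrongly blame on contamination. For unknown reasons, Ostreococcus viruses can lyse strains in soft agarose that survive in liquid, while the converse is rare.

The instructor should test every candidate both ways beforehand, with shared starters, lysate, light and temperature. Alongside the flasks, embed cells in 0.15% agarose, apply duplicate 3 µl spots and score at seven days. Record each format separately, and choose strains with no detected lysis in either as the negative examples.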